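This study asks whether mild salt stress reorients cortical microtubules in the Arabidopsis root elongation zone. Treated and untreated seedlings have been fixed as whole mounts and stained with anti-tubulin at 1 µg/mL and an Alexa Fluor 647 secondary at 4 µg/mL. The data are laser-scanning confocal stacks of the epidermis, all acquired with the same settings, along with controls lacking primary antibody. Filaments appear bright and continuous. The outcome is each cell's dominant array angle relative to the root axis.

We will analyze the existing stacks and retain the staining protocol.

Secondary antibody at 1-10 µg/mL can be a problem when intact roots are imaged by dSTORM. Out-of-focus dye and overlapping blinks then hinder the fitting of individual molecules, and dilution to roughly 0.04-0.1 µg/mL may be needed. Our data are confocal. The pinhole rejects most out-of-focus light, and no single molecules are fitted. Such dilution would only weaken the signal from which we measure orientation.

The analysis will proceed as follows.

1. We will code the filenames so that the analyst cannot identify treatments.

2. We will inspect stacks for saturation, collapsed cells and uneven antibody penetration, applying the same exclusion rules to both groups. Because labs report mixed results on labeling levels in roots, the analyst should confirm that filaments stand clearly above the signal in the controls lacking primary.

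3. We will select epidermal cells at comparable positions in the elongation zone and project only the slices containing the outer cortex. This prevents mixing arrays from opposite faces of a cell.

4. We will draw a region inside each cell, avoiding its bright edges, and measure dominant orientation and anisotropy with FibrilTool.

5. We will express each orientation as an angle from the local root axis, with 0° longitudinal and 90° transverse. Cells below an anisotropy threshold, set before decoding, will be reported separately as having no clear orientation.

6. We will average these angles within each root, since cells from one root are not independent. We will then estimate the treatment difference and its 95% confidence interval, accounting for staining batch.

7. We will plot the full angle distributions to reveal any mixed populations.

Conclusions will concern the orientation of whole arrays, which confocal resolution is sufficient to measure.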